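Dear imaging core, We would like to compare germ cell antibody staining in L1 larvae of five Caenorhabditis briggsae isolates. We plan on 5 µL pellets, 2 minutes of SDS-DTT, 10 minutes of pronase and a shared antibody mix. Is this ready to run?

Your plan relies on one timed digestion opening five different samples. Wherever a covering resists unevenly, whatever lies behind it is undercounted in the tougher samples. Protein purifiers face something related: lysozyme applied to intact bacteria probably leaves poorly accessible wall undigested, although the treatment looks complete. Here, an unopened isolate could exclude antibody and appear to lack your protein.

Please pilot first. C. elegans strains need anywhere from 7 to 30 minutes of pronase, for unknown reasons, and an occasional one resists even that. In C. briggsae this is only a suspicion, which timing each isolate should settle. View 1–2 µL per tube every few minutes, and stop each with serum-containing medium once fragments and single cells start to increase. Confirm that a control antibody stains internal nuclei, then use that endpoint for every tube.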